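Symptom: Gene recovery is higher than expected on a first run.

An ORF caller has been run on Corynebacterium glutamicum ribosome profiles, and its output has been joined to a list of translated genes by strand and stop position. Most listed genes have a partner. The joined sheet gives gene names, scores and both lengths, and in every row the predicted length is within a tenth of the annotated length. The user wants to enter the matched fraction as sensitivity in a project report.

Dismissing this figure as inflated by fragments would wrongly discard a valid result. That kind of inflation occurs when a caller, notably Ribo-TISH on bacterial data, returns short in-frame ORFs from within genes. These share the genes' stops and pass the join despite covering very little. The sign is a predicted length far below the annotated one, and the remedy is to score at 70% reciprocal overlap, with loose and strict thresholds for comparison.

The length columns exclude that cause here. Two uninterrupted ORFs that end at the same position on the same strand, and differ in length by no more than a tenth, overlap each other by at least 90%. Every joined pair thus already clears the 70% requirement, and the common stop establishes the frame.

No correction is required. Count the distinct genes with a partner, divide by all genes on the translated list, and enter the result. State the matching rule and the length agreement beside it. The figure describes gene recovery, while exact start codons would need separate evidence, such as initiation-site profiling.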